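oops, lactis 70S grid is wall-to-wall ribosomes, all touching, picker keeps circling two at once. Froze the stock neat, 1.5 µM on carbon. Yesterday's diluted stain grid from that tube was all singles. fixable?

Yes, it's almost certainly just too concentrated. Carbon accumulates ribosomes, so 1.5 µM is roughly ten times what you need, and the singles in stain fit with simple crowding.

If you can refreeze:

1. Dilute in the same buffer, keeping the magnesium constant, and freeze at 75, 150 and 300 nM. My bet is 150 nM, an A260 of about 6.
2. Keep the glow discharge, wait and blot the same, so only concentration changes. A wait of 15 to 30 seconds is typical.
3. Choose the grid with clear gaps between most particles. If pairs persist on sparse grids, always joined at the 30S, suspect 100S dimers and check on a gradient.

If you need to use this grid, it may well work as long as the ribosomes form a single layer:

1. Collect on the least crowded squares, skipping stacked particles.
2. Pick with templates from a few hundred manual picks, using a diameter near 250 Å and a minimum separation around 180 to 200 Å. An oversized blob tends to land between neighbors. If it still doubles up, train Topaz.
3. Run 2D with a tight circular mask, about 280 Å, then recenter, remove duplicates and clean up in 3D.

Try that on 100 movies first. If you get crisp, centered classes with varied views, keep collecting.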